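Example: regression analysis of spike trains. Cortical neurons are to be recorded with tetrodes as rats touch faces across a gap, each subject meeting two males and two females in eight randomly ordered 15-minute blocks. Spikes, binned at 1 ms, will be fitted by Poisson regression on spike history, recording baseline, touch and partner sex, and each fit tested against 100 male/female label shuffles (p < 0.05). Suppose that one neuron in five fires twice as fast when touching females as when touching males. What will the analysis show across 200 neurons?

The obvious expectation is that the regression finds the 40 or so neurons that prefer females, each with a rate ratio near two. The fitted ratio may be somewhat smaller where the spike-history term absorbs part of the response.

Slow drift could undo this. Partner sex changes only between blocks, so a neuron that happened to fire faster during the female blocks might look selective. For drift to mislead, however, it must line up with sex and escape the model. Here the baseline term absorbs differences in background rate between recordings, and the random order prevents a consistent link between sex and time. The history term likewise accounts for bursting and refractoriness.

The straightforward expectation therefore holds. Given a few hundred touch-related spikes per sex, a doubling is well above counting noise, and most of the 40 should be detected, with sparsely firing cells the likeliest misses. About 5% of the other 160, roughly eight, will pass by chance in either direction. Expect roughly 40 to 50 significant neurons, mostly favouring females, against ten if none were selective.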